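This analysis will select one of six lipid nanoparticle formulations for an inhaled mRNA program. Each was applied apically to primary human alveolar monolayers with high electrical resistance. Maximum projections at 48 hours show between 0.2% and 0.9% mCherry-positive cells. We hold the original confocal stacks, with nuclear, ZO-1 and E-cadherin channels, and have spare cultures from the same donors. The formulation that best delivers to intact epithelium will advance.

Formulations will be ranked on delivery to cells within the sheet. Projections merge these with unpolarized cells lying on top, which resistance cannot detect, so the apparent winner might simply transfect stray cells best.

We will first trace the junctional network with mCherry hidden, then examine each positive in orthogonal sections. An integrated cell has its nucleus among its neighbors' and joins their apical belt. An overlying cell sits above the belt with monolayer beneath it. The ranking score is 100 × integrated positives / all integrated cells, with overlying and ambiguous counts listed alongside. We will seek about 100 integrated positives per formulation, giving roughly ±20% relative counting precision, and will treat differences within counting error as ties.

This score could penalize a formulation whose recipient cells are later extruded. Spare cultures will therefore provide untreated controls, earlier fixations and apical washes. Extra overlying cells after dosing, shed positives, and signal appearing first within the sheet and later above it would suggest extrusion. Selection will be deferred if extrusion or ambiguous cells could change the leader.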